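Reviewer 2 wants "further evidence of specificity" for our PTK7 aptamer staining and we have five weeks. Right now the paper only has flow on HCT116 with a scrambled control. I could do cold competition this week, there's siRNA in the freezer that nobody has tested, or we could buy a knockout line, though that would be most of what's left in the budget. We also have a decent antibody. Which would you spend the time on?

I'd spend the time on the siRNA and run the cold competition this week alongside it. Knockdown tests whether staining depends on PTK7, which is probably what the reviewer wants. Competition alone only shows that binding is saturable.

Start with 10 to 25 nM siRNA, ideally two independent ones, plus a non-targeting control. At 72 and 96 hours, stain separate aliquots with aptamer and antibody. The antibody validates your untested siRNA, and a matching fall in both signals makes the figure. Aim for at least 70% knockdown and three independent experiments. Detach with EDTA, since trypsin can strip surface PTK7.

For competition, preincubate for 20 to 30 minutes on ice with a 50- to 100-fold excess of unlabeled aptamer or scrambled control, then add labeled aptamer near its Kd without washing. Gate out dead cells, which soak up oligonucleotides.

If the antibody shows poor knockdown, order a validated siRNA pool straight away. I'd buy the knockout only if that also fails or the editor insists, but ask about delivery now, as it could exceed five weeks. A cheaper backup is showing that aptamer and antibody agree across a few borrowed lines, including a PTK7-negative one such as Ramos.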